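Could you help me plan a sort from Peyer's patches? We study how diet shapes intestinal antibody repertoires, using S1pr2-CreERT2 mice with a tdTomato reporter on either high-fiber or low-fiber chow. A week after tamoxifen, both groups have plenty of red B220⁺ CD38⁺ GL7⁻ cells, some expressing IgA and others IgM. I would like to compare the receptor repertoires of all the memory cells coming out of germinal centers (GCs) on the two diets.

Most people would first sort every red memory cell. However, S1pr2-CreERT2 also marks activated cells that bypass GCs, and both kinds of memory occur in Peyer's patches. After protein immunization, these extra cells can make up about half the gate, even when tamoxifen is delayed. Keeping only switched cells would sacrifice your GC-derived IgM memory, and an antigen probe could favor the wrong subset. You need a record of division.

1. Breed mice carrying S1pr2-CreERT2, Rosa26-LSL-ZsGreen, Vav-tTA, and Col1a1-tetO-H2B-mCherry. Drop tdTomato, because its spectrum overlaps with mCherry.
2. Inject 2 mg doxycycline intraperitoneally, then provide 1 g/L in water with 5% sucrose for six days. This stops mCherry production, so each division halves the signal.
3. Gavage tamoxifen three days after the injection, and harvest three to ten days after that. In immunized mice, these times correspond to doxycycline on day 6, tamoxifen on day 9, and harvest on days 12–19.
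4. Stain with B220-BV605, CD38-Pacific Blue, GL7-eFluor 660, CD95-PE-Cy7, IgD-BV786, and IgM-PerCP-eFluor 710. Reserve near-infrared for viability dye, CD4, CD8, NK1.1, and F4/80.
5. Select live, dump-negative singlets, followed by B220⁺, CD38⁺ GL7⁻, and ZsGreen⁺ cells.
6. Draw each animal's mCherry boundary between its bright follicular cells and its dim CD38⁻ GL7⁺ CD95⁺ GC cells. Dim corresponds to four or more divisions.
7. Sort dim memory cells for your repertoire comparison and bright ones as the GC-independent fraction, without isotype or antigen selection.

Call the dim fraction predominantly GC-derived, since vigorous proliferation outside GCs also dilutes mCherry. Other labs have had mixed results, and gut proportions may differ, so run a pilot on each diet. Nearly all GC cells should be dim, bright memory should be almost entirely unswitched, and dim memory should have more mutations, CD80, and PD-L2.

If the breeding is unrealistic, sort red IgM⁻ IgD⁻ memory cells and draw conclusions about switched memory only.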